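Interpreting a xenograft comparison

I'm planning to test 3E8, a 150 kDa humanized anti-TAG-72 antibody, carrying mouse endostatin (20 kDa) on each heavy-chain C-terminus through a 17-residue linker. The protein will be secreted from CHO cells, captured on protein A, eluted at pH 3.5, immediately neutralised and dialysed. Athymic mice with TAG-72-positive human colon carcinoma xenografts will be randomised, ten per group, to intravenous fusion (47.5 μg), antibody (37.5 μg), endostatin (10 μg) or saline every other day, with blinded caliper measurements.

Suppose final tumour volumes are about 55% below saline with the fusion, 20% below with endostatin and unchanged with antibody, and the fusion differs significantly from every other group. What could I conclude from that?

You could conclude that the fusion inhibits tumour growth in this model more than either component alone at matched molar doses. Each fusion dose supplies 0.25 nmol of antibody and 0.5 nmol of endostatin, the same as the respective controls, and the comparison is randomised and blinded.

A bulky antibody could obstruct or misfold the attached endostatin, but that would weaken the fusion and so cannot explain its advantage. With antibody alone doing nothing, a 55% reduction indicates that enough activity survives. The gain over free endostatin plausibly comes from longer circulation, TAG-72 targeting or both, although these groups do not separate those mechanisms.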